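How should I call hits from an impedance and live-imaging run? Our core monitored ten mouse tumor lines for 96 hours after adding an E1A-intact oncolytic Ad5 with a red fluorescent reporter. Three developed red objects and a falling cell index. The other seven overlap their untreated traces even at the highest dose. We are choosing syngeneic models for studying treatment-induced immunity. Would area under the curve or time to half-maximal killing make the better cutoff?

Neither should decide which lines stay. Your instrument sees reporter accumulation and changes in the attached cell layer. Human adenovirus can enter a mouse cell, express E1A and stall without affecting either signal. Such cells can nevertheless display more MHC I and CD80, and their tumors can respond to treatment. Some of your seven flat traces may belong to good models.

Here is how to find out, with doses and times as starting points.

1. Expose every line to 0, 10, 100 and 1,000 PFU per cell beside a permissive human line. Wash and harvest one sample immediately to show what the inoculum contributes.
2. Run E1A Western blots at 24 and 48 hours. Settle doubtful bands by RT-qPCR with a no-reverse-transcriptase control. Viral DNA is no substitute, because particles stuck to the surface contain it too.
3. Call every line with newly made E1A a hit, however flat its trace. This is the decision that matters most. Reject a line only when the highest dose gives no E1A and the human control works.
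4. Record reporter, any payload, hexon and viability through day four. These tell you what each line can model. Work on lysis, spread or payload activity still requires cells that support it.
5. Stain for MHC I and CD80 at about 100 PFU per cell, once E1A is detectable. Analyze all live cells without a reporter gate. Calculate (treated median − background) / (mock median − background) across three independent experiments.
6. Compare vehicle, live virus, UV-inactivated virus and unarmed vector in immunocompetent mice. Five intratumoral doses of 7.5 × 10^8 PFU are a reasonable start. Deplete CD8 cells to test immune dependence.

Do carry out the last two steps. Support for this pattern comes from one mouse line and one backbone, and E1A marks entry without being a proven cause of immunity.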